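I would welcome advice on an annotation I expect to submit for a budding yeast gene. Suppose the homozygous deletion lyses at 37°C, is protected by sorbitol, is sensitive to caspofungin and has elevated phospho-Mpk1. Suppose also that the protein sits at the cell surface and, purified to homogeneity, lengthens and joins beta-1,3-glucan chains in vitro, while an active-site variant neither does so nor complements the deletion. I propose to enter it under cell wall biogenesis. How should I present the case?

Lead with the enzyme activity and make the assignment. Caution is needed when lysis, drug sensitivity and Mpk1 activation are the whole argument. Diploid yeast without RGC1 and RGC2 shows all three as a result of retained glycerol, so a claim resting on them should wait for a glycerol measurement.

Your claim rests on a purified protein acting on a wall polymer. No amount of glycerol inside the mutant could create that activity in a tube. The inactive variant ties the reaction to your protein, its failure to complement ties the reaction to the gene's role in the cell, and the surface location puts the enzyme beside its substrate. You do not need glycerol assays or GPD deletions to justify this entry.

Show the purity of the preparation and the identity of the products first, followed by the variant and the localization. Describe the deletion phenotypes last, as supporting evidence that the wall is stressed without the enzyme. Submit the gene under wall biogenesis, citing the direct assay.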